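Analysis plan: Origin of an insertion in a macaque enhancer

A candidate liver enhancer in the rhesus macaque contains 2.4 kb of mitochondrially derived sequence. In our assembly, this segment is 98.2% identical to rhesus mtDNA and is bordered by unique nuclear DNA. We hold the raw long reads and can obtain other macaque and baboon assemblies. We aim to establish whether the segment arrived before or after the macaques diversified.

We will assign no date until the segment's identity to mtDNA has been reproduced in independent sequences. Unique borders confirm only its position. Assembly or polishing can apparently substitute mitochondrial bases inside it, and a shift from about 90% to 98% makes an insertion seem some five times younger. That cause has not been demonstrated directly, and high identity is often real.

**Verification.** We will locate the borders in independent rhesus, other macaque and baboon assemblies, recording absence only when they meet directly. Each copy will be aligned to a single rhesus mitogenome, duplicated in tandem to allow for circularity. Nearly equal identities will count as corroboration. A copy several points higher, particularly than other rhesus copies, will be treated as suspect.

**Repair.** Conflicting or unreplicated sequence will be rebuilt from raw long reads anchored in the borders. If that fails, we will state that the identity is unverified and the segment may be far older than it implies.

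**Bounds.** Sharing between species places the insertion before their split, and clean empty sites suggest a later arrival. We will examine several genomes to guard against introgression and assembly errors.

**Calculation.** We will retain alignments exceeding 150 bp and remove the control region. For an insertion above 80% identity and younger than about 10 million years, age equals (1 − f) × T. Here T is the age of the clade's reconstructed ancestral mitogenome, and f is the proportion of ancestral-versus-modern differences at which the insertion matches the modern base. Overwriting inflates f, so verification still applies. For an older insertion, age equals K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Vmt will be the mean, across species pairs, of this segment's mitochondrial distance over twice their divergence time.

**Reporting.** Because point estimates are unreliable, we will present an interval checked against the bounds and a mitochondrial tree. A near-perfect copy also present in baboons will be sent back for verification.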